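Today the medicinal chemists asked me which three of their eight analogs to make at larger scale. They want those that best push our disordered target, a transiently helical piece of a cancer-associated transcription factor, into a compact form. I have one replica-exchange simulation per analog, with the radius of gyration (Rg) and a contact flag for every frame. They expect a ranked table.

My ranking is only as good as its baseline. Each run's unbound frames might be inflated by an ångström or so, however converged they look, and I could end up ranking that artifact. I can't assume it is equal across analogs.

I'll therefore add one ligand-free run with identical settings and similar length, then tabulate Rg(bound) − Rg(ligand-free) with blocking errors in quadrature. Alongside, I'll list the change in the fraction of frames that are both compact and helical, which mean Rg can miss. Differences within error are ties, and the order remains a force-field prediction.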